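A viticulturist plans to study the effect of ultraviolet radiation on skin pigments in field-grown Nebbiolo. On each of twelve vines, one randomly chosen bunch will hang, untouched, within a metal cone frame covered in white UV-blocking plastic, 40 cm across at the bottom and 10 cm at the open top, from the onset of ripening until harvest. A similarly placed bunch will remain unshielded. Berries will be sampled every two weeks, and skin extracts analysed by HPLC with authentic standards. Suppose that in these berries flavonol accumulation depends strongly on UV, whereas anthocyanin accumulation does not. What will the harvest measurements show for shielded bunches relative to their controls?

Your cone does more than remove UV, so its other effects on the bunch are worth sizing up. The first is heat. Plastic reduces air movement, and sustained berry temperatures in the mid-thirties Celsius suppress anthocyanin accumulation and speed its breakdown, which could look like a UV effect. You would probably need several extra degrees over many hours for a substantial loss. Here the cone is open at both ends, so warm air can escape, and the white cover reflects some of the sunlight that heats exposed dark berries. Neither frame nor film touches the fruit. I would roughly expect temperatures within a degree or two of the controls, too close to change the main pattern.

The second is that white plastic also cuts visible light, and deep shade can reduce anthocyanins or shift their composition. However, that response tends to level off well below full sunlight. Ordinary white film transmits diffuse light, and more enters through the wide base, so your bunches should be far from dark. A nearly opaque sheet would be different, and a light reading inside one cone, along with a few berry temperature loggers, would document the conditions.

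The third is that those openings admit some scattered UV, and the berries will already contain flavonols made before ripening. This will limit the size of the difference, but is unlikely to erase it, because the cone intercepts most direct sun during a major period of flavonol synthesis.

At harvest, you should find clearly lower flavonols in the shielded bunches, chiefly seen in the quercetin glycosides, though they will not fall to zero. The gap should widen over the fortnightly samples as the controls accumulate more. Total anthocyanins should be about the same in shielded and unshielded bunches, with at most modest shifts in individual pigments, so the fruit should look similarly coloured.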